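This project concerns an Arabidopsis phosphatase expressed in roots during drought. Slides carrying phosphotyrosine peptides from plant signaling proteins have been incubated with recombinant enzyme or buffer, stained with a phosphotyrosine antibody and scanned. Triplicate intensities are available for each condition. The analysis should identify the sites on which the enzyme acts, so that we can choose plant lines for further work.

Peptides will be ranked by 1 − (enzyme signal / buffer signal) but called only candidates, because bound enzyme can block staining without removing phosphate. Three checks will precede any substrate assignment. First, we will test dependence on catalysis with an equal concentration of inactive mutant, investigating shared hits because mutants can trap real substrates. Second, we will stain for retained enzyme and strip parallel slides, including buffer controls, with urea before phosphotyrosine staining. Recovered signal will indicate masking. Finally, soluble versions of leading candidates must yield dephosphorylated product in an HPLC time course.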